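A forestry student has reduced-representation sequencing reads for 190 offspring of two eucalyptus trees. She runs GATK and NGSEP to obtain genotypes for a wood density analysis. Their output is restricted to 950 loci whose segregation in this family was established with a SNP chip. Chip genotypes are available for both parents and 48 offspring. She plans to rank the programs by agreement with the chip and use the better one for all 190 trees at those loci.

**Question 1. Could her comparison overlook a large excess of spurious SNPs from one program?**

It could not with this output. That excess arises in SNP discovery, when a caller reads sequencing errors as heterozygotes at sites where the whole family is actually homozygous for one allele. A check confined to segregating markers never visits those sites, so one would need to classify the full output by heterozygosity and allele frequency and count errors in each class. Her programs report only 950 loci independently known to segregate. The loci she tests are the same ones she will use, and ordinary concordance answers her question.

**Question 2. How should she carry out the comparison?**

She should first confirm sample identities, remove poorly sequenced trees, and make sure that chip and sequence alleles refer to the same strand. For each program, she then sets calls below a chosen genotype quality to missing. Among the offspring with chip data, she calculates

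discordance = mismatching genotypes / genotypes called by both chip and program.

She also records the number of calls retained across the family. Repeating this at several cutoffs gives a curve of discordance against yield for each program. Tabulating chip homozygotes and chip heterozygotes separately shows which kind of mistake each tends to make.

**Question 3. How should she choose, and what may she conclude?**

She should decide how many calls the trait analysis needs and take the program and cutoff with lower discordance at that yield. Matching the numerical cutoff would be unfair, because the programs scale quality differently. If the curves nearly coincide, either will serve. The chip makes occasional mistakes too, so discordance only approximates the error rate. Her conclusion applies to genotyping these loci, and any later search for new SNPs would need its own evaluation.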